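A control that already produces the treatment's effect will conceal that effect. Conditional knockout mice, for example, carry inserted DNA that should be harmless until an enzyme deletes the gene. In one Atf4 line, the insertion alone prevents the protein from being made, so deletion changes nothing.

Antiviral coatings can be misjudged for a similar reason. Over a long wet exposure, uncoated steel can leave so little recoverable virus that a good coating barely improves on it. Brief drying, during which the steel is inactive, reveals the coating's effect. Both original comparisons begin with almost nothing left to remove.

**Worked case**

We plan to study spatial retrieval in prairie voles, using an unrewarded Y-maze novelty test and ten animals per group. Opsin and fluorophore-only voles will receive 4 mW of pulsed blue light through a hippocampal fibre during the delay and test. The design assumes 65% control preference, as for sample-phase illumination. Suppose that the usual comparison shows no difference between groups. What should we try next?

Before strengthening a treatment, ask whether its sham has exhausted the scale, because no intervention can remove what is already gone. Illumination is common to both groups here, as the insertion and the steel were, and the floor is 50%. If light alone takes the voles there, a circuit important for retrieval could be dismissed, and neither more power nor more animals would help.

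Opsin-free mice can lose their preference under delay-plus-test light while keeping it after sample-phase light, probably because flashes distract them during scoring. Whether voles do so needs checking, so set the assumed 65% aside and test the controls against chance. If both groups are at chance, record a failed assay.

Next, compare tethered, opsin-free voles given no light, sample-phase light, or delay-plus-test light. A loss confined to the last group would implicate the schedule. If it persists with the implant covered, change the test conditions, as with the steel. Pilot rewarded T-maze alternation or novel-object recognition, which can reveal deficits in mice lit during testing, although they measure somewhat different processes.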